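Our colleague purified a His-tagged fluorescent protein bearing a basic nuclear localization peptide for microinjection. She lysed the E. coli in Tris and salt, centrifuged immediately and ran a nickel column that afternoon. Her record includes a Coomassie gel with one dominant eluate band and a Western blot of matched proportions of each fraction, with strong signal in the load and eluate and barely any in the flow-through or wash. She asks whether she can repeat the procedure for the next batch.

She can repeat it as written. The concern with a basic peptide fusion is that soluble protein sometimes fails to bind nickel, possibly because its His tag is masked. When that happens, much of the target appears in the flow-through and wash, and host proteins dominate the eluate. The remedy worth trying then is to mix the unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature and to elute with the detergent present.

Her blot answers that concern directly. Almost no target passed through or washed off, and the strong eluate signal shows that it was recovered. Because she loaded matched proportions, the faint lanes cannot be blamed on unequal dilution. The stained gel also shows a clean product. This fusion binds well despite its charge.

Detergent treatment would therefore add a night of possible proteolysis and a removal step, with little protein left to rescue. She should clarify and load promptly again, exchange the eluate into injection buffer, and make her usual concentration and fluorescence checks.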